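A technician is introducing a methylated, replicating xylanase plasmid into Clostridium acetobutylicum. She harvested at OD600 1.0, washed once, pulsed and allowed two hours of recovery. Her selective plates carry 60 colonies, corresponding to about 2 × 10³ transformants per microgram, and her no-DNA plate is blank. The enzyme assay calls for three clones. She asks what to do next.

**When does this preparation fall short?** It limits libraries and non-replicating vectors, which demand high efficiency. For those, harvest five times more culture at OD600 0.2–0.25 and wash twice. Results differ among laboratories, so check any gain with a control plasmid.

**Does that concern apply here?** It does not. Her plasmid replicates, and she has sixty candidates for three places. Higher efficiency would add nothing useful.

**How should she proceed?** She should restreak several colonies on selective medium, confirm the plasmid and assay three verified clones, keeping her usual protocol.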